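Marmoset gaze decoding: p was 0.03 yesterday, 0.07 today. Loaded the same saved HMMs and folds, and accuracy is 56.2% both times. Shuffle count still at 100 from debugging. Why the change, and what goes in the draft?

The change is almost certainly random variation in the shuffles. Your models, folds and accuracy are fixed, but each run draws a new null distribution. With 100 shuffles, a p value near 0.05 has a standard error of about 0.02, so 0.03 and 0.07 are entirely compatible, differing by only four shuffles.

Neither belongs in the draft. Set and save a seed, run 10,000 shuffles, and commit to reporting that result. This cuts the standard error to about 0.002. Calculate p as (b + 1)/(N + 1), where b is the number of shuffles matching or exceeding your accuracy and N is the total.

Before launching it, check that labels are shuffled in keeping with the design, for example within animal and session if conditions vary by trial. Anything trained using labels, including class-specific HMMs, must be refitted for each shuffle. HMMs fitted without labels can be reused.

For now, write "Cross-validated accuracy was 56.2% (permutation null mean X%, p = Y, 10,000 permutations)" and fill in the gaps when it finishes. Add each animal's accuracy so readers can judge consistency. Expect p to land somewhere near 0.05, and describe the evidence as modest whichever side it falls.

HMM fitting also has random starts, which may shift a borderline result, and shuffling with saved fits cannot show this. Before submitting, refit and retest under ten seeds chosen beforehand, report every accuracy and p value, and call the result fragile if significance varies.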